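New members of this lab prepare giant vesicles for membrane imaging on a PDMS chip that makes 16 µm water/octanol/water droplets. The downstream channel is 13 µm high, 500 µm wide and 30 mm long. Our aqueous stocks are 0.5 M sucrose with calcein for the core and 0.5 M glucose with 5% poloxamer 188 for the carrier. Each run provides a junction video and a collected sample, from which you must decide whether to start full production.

1. **Examine a small sample in fluorescence before scaling up.** Include a membrane dye and count outlines that hold calcein. Our stocks have no glycerol, so 5% poloxamer may split vesicles open as the octanol leaves. Other groups' outcomes run from losing nearly all to routinely keeping them, and the difference is unexplained. A tidy junction video and detached oil are compatible with either outcome.

2. **Let the image choose the remedy.** Abundant filled vesicles need no change. Oil beads, diffuse calcein and few outlines indicate rupture. Attached oil caps indicate stalling.

3. **For rupture, reduce poloxamer first.** Try 1 mg/mL (0.1% w/v) in the carrier and 0.2 mg/mL in the core, because helping oil detach is useless if membranes break. This is a working point rather than a known optimum. Like the settings below, it derives from one setup, so repeat step 1 after adjusting.

4. **For stalling, review the lipid.** Use 25 mg/mL in octanol with two parts DOPG to one part DOPC. Both concentration and negative charge favour separation.

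5. **Keep droplets slightly squeezed.** Our dimensions give the desired diameter-to-height ratio of about 1.2. At 0.8 or below, expect incomplete separation.

6. **Set combined flow to about 23 µL/h.** This gives 1 mm/s and 30 seconds of residence. Expect conversion within roughly the first 10 mm, equivalent to 10 seconds. Faster pumping hinders it, so get extra throughput from a wider channel.

7. **Remove stubborn caps gently.** Centrifuge for one minute at 2,000 × g. Diameter variation will be around 10% instead of 5%, and stronger spins break vesicles.

8. **Recheck when adding buffer.** Salt at 100 mM can stall these lipids even after spinning. If so, try a POPC base with about 30% anionic lipid and 20% cholesterol, substitute DPPC for about 60% of the POPC, and spin. Full substitution produces deformed vesicles that fragment over days.

9. **Confirm unilamellarity.** Calcein should escape from an aliquot given α-hemolysin and remain in an untreated one, because the pores span only one bilayer.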